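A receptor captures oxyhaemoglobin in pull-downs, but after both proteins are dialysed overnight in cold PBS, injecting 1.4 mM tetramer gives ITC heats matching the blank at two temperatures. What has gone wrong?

My best bet is the dialysis without reductant. Millimolar oxyhaemoglobin can lose binding overnight even in the cold, probably because autoxidation releases superoxide and peroxide that damage the binding surface. Zero binding enthalpy is unlikely at both temperatures.

Not every receptor will be sensitive, so repeat the pull-down, comparing dialysed and fresh haemoglobin. Check at 630 nm too, although a normal spectrum won't exclude side chain damage.

Start again with fresh proteins, as the damage may be irreversible. Dialyse both against PBS with fresh 1 mM β-mercaptoethanol and subtract a blank of haemoglobin into dialysate, since tetramer dissociation gives large heats. Use 130 to 200 µM receptor, because 10 to 20 µM could saturate almost immediately. Look for that in your earliest raw peaks.

Alternatively, especially if the receptor needs disulphides, gel filter both into plain PBS and promptly titrate 600 to 800 µM receptor into 20 to 40 µM tetramer. If the receptor won't concentrate, keep it in the cell and inject 200 µM fresh dimer.

If the pull-down fails even with fresh haemoglobin, the receptor may have precipitated or lost a cofactor, particularly calcium. Spin it, remeasure its concentration and try fresh receptor in HEPES saline with 2 mM calcium chloride.

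If the pull-down works but ITC stays flat, the beads may be detecting weak binding through avidity, or a small active fraction of receptor. Gel filtration of the mixture will show how much forms a stable complex, and BLI or SPR can provide an affinity.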